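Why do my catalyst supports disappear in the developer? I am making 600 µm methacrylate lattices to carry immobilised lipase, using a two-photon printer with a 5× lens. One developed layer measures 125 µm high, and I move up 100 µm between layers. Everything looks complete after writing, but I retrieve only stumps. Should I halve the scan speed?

Reduce the 100 µm step first. A lone layer's height can overstate the workable step around fivefold, probably because its weakly cured edges make joints that fail in solvent. Slower scans or extra power are unlikely to repair that. The ratio has little evidence across resins, so print full-height blocks at 10, 20, 30 and so on up to 100 µm, develop them normally, and view them sideways. Use the largest step that repeatedly preserves shape and height. Then shorten the job by scanning faster, checking that the blocks still survive.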